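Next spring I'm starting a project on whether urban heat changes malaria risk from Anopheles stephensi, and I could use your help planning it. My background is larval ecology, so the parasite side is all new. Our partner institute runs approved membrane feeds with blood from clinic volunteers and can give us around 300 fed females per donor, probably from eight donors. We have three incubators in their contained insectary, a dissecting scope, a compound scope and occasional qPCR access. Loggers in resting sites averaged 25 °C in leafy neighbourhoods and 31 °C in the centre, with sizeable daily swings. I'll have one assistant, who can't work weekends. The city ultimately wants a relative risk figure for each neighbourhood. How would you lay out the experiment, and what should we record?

I'd split each donor's mosquitoes across three incubators averaging 25, 28 and 31 °C, each following your logged daily swings. Donors are your replicates, so rotate temperatures among incubators between batches. If the incubators can't cycle, use timed day and night settings, since constant temperatures can mislead.

For each donor:

- Randomise 100 fed females to each temperature straight after feeding, in several cups, because early parasite stages are especially heat sensitive.
- Dissect 20 midguts per temperature on day 7, using mercurochrome to count oocysts.
- Dissect glands from about 15 per temperature on days 9, 13, 16 and 20. This captures both when and how many become infectious. Oocyst counts can't replace this, because with Plasmodium falciparum in Anopheles gambiae, the share of oocyst-positive females that ever get gland sporozoites can fall steeply above about 28 °C. That may differ in stephensi or with daily swings, so measure it yourself.
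- Count deaths every weekday, treating dissected females as censored.

Monday feeds would put day 13 on a Sunday, whereas Tuesday feeds keep everything on weekdays. Provide spare sugar and enough humidifier water for weekends, and cover Saturday and Sunday yourself or analyse those deaths as an interval.

Record parasite species, gametocyte density, donor treatment history, feed time, wing length, and logged temperature and humidity. Save qPCR for confirming species and checking frozen heads and thoraces. Some donors will infect few mosquitoes, so screen for gametocytes and arrange reserves. If infections are sparse or mortality is high, drop 28 °C to strengthen the main comparison, though estimates for intermediate neighbourhoods will then be much less certain.

Before spring, practise dissections and run an uninfected batch to check survival at 31 °C. If hot-group losses are heavy, allocate more females there.

Analyse prevalence with a binomial mixed model including donor. For each temperature, estimate oocyst prevalence, development time and conversion (plateau sporozoite prevalence divided by oocyst prevalence) separately, since heat can speed development while reducing success. Then combine these with survival to estimate infectious days per fed mosquito, relative to 25 °C. Map that onto neighbourhood logger data with uncertainty intervals. This gives the city relative transmission potential from temperature. Actual risk also depends on mosquito abundance, biting and human exposure, so use your larval expertise to survey habitats, and trap adults alongside the loggers.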